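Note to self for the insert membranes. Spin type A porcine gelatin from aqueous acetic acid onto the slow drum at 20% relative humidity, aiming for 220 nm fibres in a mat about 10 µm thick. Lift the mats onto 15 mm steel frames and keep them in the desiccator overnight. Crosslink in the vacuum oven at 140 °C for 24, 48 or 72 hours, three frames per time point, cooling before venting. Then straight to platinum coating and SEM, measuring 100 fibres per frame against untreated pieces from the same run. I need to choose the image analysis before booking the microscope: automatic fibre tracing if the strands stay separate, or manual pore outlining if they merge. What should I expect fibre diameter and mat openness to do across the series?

For the strands to merge, the gelatin has to flow or dissolve, so we should ask whether it ever gets the chance. An oven at 140 °C sounds hot enough, and moist gelatin softens far below that. Dry gelatin, though, typically stays glassy until around 200 °C. We spin at low humidity, desiccate overnight and heat under vacuum, so the water and acetic acid that could soften it are largely gone or leaving. Fibres that land wet could fuse on the drum, but that would also show in the untreated pieces and would not grow with oven time.

Could crosslinking itself thicken them? Dehydrothermal treatment forms bonds by removing water and adds no material, so we would expect slight thinning, if anything. Three days of heating may cause yellowing and some chain scission, but is unlikely to remove enough mass to change the outline. The frames should also restrain the contraction that might close the pores.

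Next we consider whether the untreated pieces could mislead us. They start with more moisture, but they too go under vacuum for coating and imaging, which narrows that difference. Platinum adds a few nanometres to treated and untreated fibres alike. The familiar swollen, fused appearance of crosslinked gelatin comes from contact with water or humid vapour, and our samples meet neither, since we cool before venting and go straight to coating. These images therefore won't tell us how the inserts will look in culture medium.

We can be about 90% confident that the fibres will stay separate and the mats about as open as the untreated pieces at 24, 48 and 72 hours. Diameter should stay near the as-spun value, around 220 nm if spinning hits its target, with any drift comparable to the variation between frames. Let's book the microscope for automatic fibre tracing.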